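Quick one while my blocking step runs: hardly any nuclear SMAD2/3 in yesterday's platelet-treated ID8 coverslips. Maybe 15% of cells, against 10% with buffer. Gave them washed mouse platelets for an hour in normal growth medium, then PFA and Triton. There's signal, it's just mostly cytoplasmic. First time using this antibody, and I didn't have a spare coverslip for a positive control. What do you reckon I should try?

I'd repeat it with a TGF-β1 control (5 ng/mL for an hour) and serum-starved cells. I wouldn't count 15% against 10% as a response, but you can't yet tell weak stimulation from poor staining.

- My best bet is too little active TGF-β. Resting platelets may release little in an hour, and most of that is latent. Try about 10⁸ platelets/mL at 1, 3 and 6 hours, alongside platelets preactivated with 0.5 U/mL thrombin and a thrombin-only control.
- The culture conditions may be blunting the difference. Serum contributes TGF-β and crowding can dampen nuclear accumulation, so use 50 to 60% confluence and 0.2% serum overnight and during treatment.
- The stain may be missing nuclear protein. Check that the antibody is validated for mouse immunofluorescence, and try ten minutes in cold methanol after PFA if the datasheet recommends it.

If TGF-β1 gives bright nuclei, work on the platelets. Medium calcium may activate them prematurely, so before settling on thrombin, try EGTA just before adding them (titrate around 2 mM for DMEM, staying below 3 mM). It may not help this readout, so include EGTA-only coverslips and check attachment. If TGF-β1 doesn't work, blot a parallel well for phospho-SMAD2, where clear induction would point to the staining. Serpine1 qPCR at 4 to 6 hours is a good fallback.

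If the coverslips now blocking include a spare, leave off the primary to check background. You can also rescore yesterday's images as nuclear to cytoplasmic intensity ratios using a DAPI mask, which picks up partial shifts that scoring by eye misses.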